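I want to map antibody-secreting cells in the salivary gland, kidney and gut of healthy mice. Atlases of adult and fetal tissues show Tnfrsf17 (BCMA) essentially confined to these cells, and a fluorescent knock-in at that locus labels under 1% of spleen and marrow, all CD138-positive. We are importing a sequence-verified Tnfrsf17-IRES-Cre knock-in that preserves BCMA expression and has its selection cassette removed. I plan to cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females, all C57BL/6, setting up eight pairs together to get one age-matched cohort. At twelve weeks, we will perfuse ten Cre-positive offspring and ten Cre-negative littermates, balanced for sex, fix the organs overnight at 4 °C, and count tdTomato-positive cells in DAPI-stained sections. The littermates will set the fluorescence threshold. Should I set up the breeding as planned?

Your allele is sequence-verified, preserves BCMA and has lost its selection cassette, so there is little reason to expect it to disturb the cells you are counting. The direction of the cross helps too. Cre comes from the father and the reporter from the mother, which avoids Cre deposited in the egg and keeps the two alleles apart until fertilisation. Gut and kidney autofluoresce, but tdTomato is bright after ordinary fixation, and your littermates will measure that background.

What does a red cell mean, though? The atlases and the fluorescent knock-in show where Tnfrsf17 is active at the moment of sampling. Your reporter records whether a cell or any of its ancestors ever made enough Cre to remove the stop cassette. A brief, weak pulse in the early embryo or a rare progenitor could escape adult and fetal atlases and leave no trace in the fluorescent knock-in, yet permanently label every descendant. Nothing you have described tests that history.

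If such a pulse occurs, you could find red kidney tubules, salivary ducts, gut epithelium or unrelated blood cells. Widespread labelling would make the cohort useless, while sparse labelling could pass for antibody-secreting cells, since DAPI cannot reliably identify them. The Cre-negative littermates would stay dark in either case and give no warning. With eight pairs started together, you would reach your first sections about fifteen weeks later, having already raised every animal.

The line may well be faithful, and I cannot put a useful probability on that from these facts. But a pilot costs roughly two months and a litter or two, and your whole map depends on its answer.

I would hold off on the eight pairs and set up two. Examine several Cre-positive offspring at about five weeks, staining your three organs and spleen for CD138 and intracellular immunoglobulin, because epithelia can also carry CD138. If tdTomato is essentially confined to cells bearing both markers, breed the full cohort as planned. If it extends well beyond them, map with the direct fluorescent knock-in instead.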